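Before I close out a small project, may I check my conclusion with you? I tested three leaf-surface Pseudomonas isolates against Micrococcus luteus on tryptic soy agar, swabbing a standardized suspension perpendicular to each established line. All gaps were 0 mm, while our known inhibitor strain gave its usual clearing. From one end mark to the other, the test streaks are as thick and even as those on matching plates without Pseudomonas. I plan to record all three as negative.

A zero gap conceals activity when the indicator grows beside the producer but thins or vanishes farther away. Your streaks match their controls from one end mark to the other, so that has not happened here, and the usual reading is correct. Enter 0 mm for each isolate and report no detectable inhibition of Micrococcus luteus on tryptic soy agar. Include the incubation conditions and both control results, since the conclusion applies to the conditions you tested. You can then close the project without further scoring.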